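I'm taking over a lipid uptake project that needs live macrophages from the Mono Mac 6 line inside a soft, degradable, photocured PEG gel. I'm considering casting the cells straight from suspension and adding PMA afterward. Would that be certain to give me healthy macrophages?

The usual route is to differentiate on plastic and then embed, but that can leave few survivors even in a gel that monocytes tolerate. Still, no, my alternative isn't certain. It works for THP-1 in one PEG-norbornene gel, results vary between labs, and my line is different. The loss is only a risk here, so I'll cast about three gels each way and check viability beforehand and on days 1 and 3. I'll start with 200 nM PMA for 72 hours, and adopt differentiation in the gel if the cells survive and gain macrophage markers.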